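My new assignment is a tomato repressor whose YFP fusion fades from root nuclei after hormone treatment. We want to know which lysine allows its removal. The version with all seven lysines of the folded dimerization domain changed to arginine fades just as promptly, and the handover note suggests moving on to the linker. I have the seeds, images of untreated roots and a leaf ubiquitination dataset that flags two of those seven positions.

I cannot cross off that domain yet. A substitution that would preserve the repressor may be undone by the six accompanying it, and screening more plants would reproduce the same bias. I will mutate the two flagged positions one at a time and as a pair, then count nuclei retaining YFP after treatment across independent lines. I will also compare untreated brightness with wild type, because a weak starting signal makes fading hard to interpret. Even normal brightness would not clear the domain. Nobody knows how common such masking is, so my singles must decide.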